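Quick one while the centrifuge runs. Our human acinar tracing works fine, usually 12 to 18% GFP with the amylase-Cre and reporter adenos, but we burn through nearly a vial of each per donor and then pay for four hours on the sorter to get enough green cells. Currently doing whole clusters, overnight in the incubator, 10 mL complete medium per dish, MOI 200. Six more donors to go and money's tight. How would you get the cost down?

Try moving the overnight infection to the fridge, and cut the volume. At 37°C the amylase promoter fades during infection, while 4°C preserves it and still allows transduction. Labelling may approach 30%, which would shorten the sort. Infect fresh clusters overnight in cold serum-free medium at MOI 100 each, then wash and culture in complete medium at 37°C. Allow about five warm days for GFP.

In 10 mL, much of your virus never meets a cell. Put the same amount of tissue in 1 to 2 mL, rocking occasionally. That alone may give you the same labelling with half the virus or less.

The gain in your preps is uncertain, so on the next donor, try small cold and warm wells at MOI 50, 100 and 200 against your current method, topping up the warm ones with complete medium after two to four hours. Compare live GFP cells recovered per unit of virus. Include gently triturated, smaller clusters too, since adenovirus mostly reaches the outer layer, but stop well short of single cells. Keep the main batch unchanged until you have a winner, and check that its label is still acinar specific.

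For the sorter, remove debris with slow washes, add DNase, filter just before loading and concentrate the sample to around 5 to 10 million cells/mL. Use saved gates and stop at the number your assay needs. If that's RNA, a low-input prep could let you infect and sort far less tissue, while imaging endpoints need no sort at all.

If virus still dominates the bill, price one bulk prep of each from a vector core. Amplifying in HEK293 cells is worthwhile only if you're already set up to titre and test for replication-competent virus.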